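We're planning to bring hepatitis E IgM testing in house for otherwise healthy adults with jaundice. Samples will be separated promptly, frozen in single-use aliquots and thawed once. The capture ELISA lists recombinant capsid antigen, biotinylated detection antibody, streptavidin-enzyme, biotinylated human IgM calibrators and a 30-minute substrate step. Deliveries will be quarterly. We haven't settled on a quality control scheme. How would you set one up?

Best answer: People usually worry about repeated freezing and thawing damaging IgM, but your aliquots take care of that.

Look instead at whether the reference material depends on everything that a sample depends on. If it needs only some links in a chain, it can look healthy after one of the others has snapped.

From your list, I suspect the calibrators connect the capture antibody straight to streptavidin. A delivery with poor antigen or detection antibody would then pass, while real hepatitis E went unrecognised and was perhaps blamed on medication. I can't speak for your product, so try the calibrators with and without those two reagents. If the signal survives their omission, the calibrators aren't testing them.

Build your scheme around an independently confirmed hepatitis E IgM serum that is consistently but weakly positive. Run it with a negative serum every time, and chart its optical density and ratio to cutoff by lot, with limits at the mean plus or minus three standard deviations of good runs. Screen incoming lots with 8 to 10 known negative, weak and strong sera. Release no negative result unless your weak serum reads positive in the same run.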